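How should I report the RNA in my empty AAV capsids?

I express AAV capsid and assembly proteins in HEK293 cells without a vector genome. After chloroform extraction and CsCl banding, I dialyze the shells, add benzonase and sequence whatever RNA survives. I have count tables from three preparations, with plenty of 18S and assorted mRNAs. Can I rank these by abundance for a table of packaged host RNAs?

Not yet. Cellular RNA can survive chloroform, CsCl and benzonase without any capsid, and it can dominate a nearly empty band. Repeat your preparations alongside equal numbers of mock-transfected cells. Line up the tubes and pull the mock at the height of the capsid band, even if it looks clear. Process both identically, then compare them in edgeR, where enrichment approximates capsid counts per million divided by mock counts per million. Shortlist transcripts enriched at least eightfold with adjusted p below 0.01. Unenriched 18S, however plentiful, is indistinguishable from background.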